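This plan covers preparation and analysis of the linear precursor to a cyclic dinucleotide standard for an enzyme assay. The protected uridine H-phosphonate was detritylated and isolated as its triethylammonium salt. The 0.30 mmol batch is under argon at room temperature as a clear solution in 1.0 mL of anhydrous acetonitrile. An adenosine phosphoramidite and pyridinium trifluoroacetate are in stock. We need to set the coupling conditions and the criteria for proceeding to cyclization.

Couple the salt directly, using pyridinium trifluoroacetate as the activator. Isolated triethylammonium H-phosphonates give trouble when they barely dissolve in acetonitrile. In that case changing the activator does not help, and a dichloroacetic acid and pyridine treatment is worthwhile even with no trityl group present. This batch is already dissolved at about 0.3 M, three times the coupling concentration, so that difficulty does not apply.

1. Dry the phosphoramidite and activator, and keep all solutions under argon, since water consumes activated amidite.
2. Take one tenth of the H-phosphonate solution as a pilot. Add the laboratory's usual charge of activator, typically about 2 equivalents, and 1.3 equivalents of amidite in enough anhydrous acetonitrile to bring the H-phosphonate to about 0.1 M.
3. Stir for 10 minutes at room temperature, then record a phosphorus NMR spectrum in a dry tube. Good solubility does not guarantee good coupling, so this spectrum is the basis for proceeding.
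4. Accept the conditions if the phosphite triester signals near 140 ppm are roughly comparable in total area to the retained H-phosphonate near 0–6 ppm. Assign hydrolyzed amidite separately, and do not count it as product. If conversion is low in a clear mixture, check moisture and amidite quality first.
5. Couple the remaining 0.27 mmol in the same way, using 0.35 mmol of amidite and a final volume of about 2.7 mL. Confirm the result on an aliquot.
6. Add 3 equivalents of tert-butyl hydroperoxide, which is 0.81 mmol, and stir for 30 minutes. Verify that the phosphite signals have disappeared.
7. Carry out the usual quench and remove the trityl group brought in by the amidite.

Proceed to cyclization once LC-MS confirms the expected linear dimer. Report the appearance of the coupling mixture, the estimated conversion and the final isolated yield separately, so that later losses are not attributed to the coupling.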